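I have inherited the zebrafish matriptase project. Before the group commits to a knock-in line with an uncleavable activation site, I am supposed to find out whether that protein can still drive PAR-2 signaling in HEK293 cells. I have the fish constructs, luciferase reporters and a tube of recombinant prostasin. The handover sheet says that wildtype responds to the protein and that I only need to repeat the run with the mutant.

What would I believe if the mutant stayed flat? Very little. Zymogen-locked R614Q matriptase is silent with soluble prostasin, yet roughly matches wildtype when active, anchored prostasin is coexpressed. Our wildtype response therefore cannot vouch for that tube as a stimulus for the mutant.

I need a full-length prostasin plasmid with the anchoring signal intact. Per well of a 24-well plate, I will use 100 ng each of prostasin, matriptase, HAI-1 and PAR-2, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla. I will feed at 18 and 48 hours, starve overnight, and divide each firefly/Renilla ratio by its matching no-matriptase ratio. Empty vector and catalytically dead versions of both proteases will define background.

I cannot assume that fish proteins behave alike, since the contrast rests on one mutant and anchorage is only the likely cause. I will run mammalian wildtype and R614Q alongside, and try both prostasin formats on the fish pair. A negative counts only if R614Q and fish wildtype both respond under coexpression.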